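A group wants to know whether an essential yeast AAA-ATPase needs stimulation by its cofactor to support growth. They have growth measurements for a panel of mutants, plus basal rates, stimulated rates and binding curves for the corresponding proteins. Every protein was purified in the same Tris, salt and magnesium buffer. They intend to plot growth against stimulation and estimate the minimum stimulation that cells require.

The plot is meaningful only if its biochemical axis reflects the mutations. Each measured protein, however, has also passed through hours of purification. Write its measured rate as

R(v, c) = W(c) + M(v) + H(v, c).

Here v is the variant, c is the purification condition, W is the wild-type rate, M is the mutation's effect common to the conditions, and H is that variant's particular response to the condition.

Subtracting wild type removes W but leaves M + H. Identical buffers therefore do not cancel H, which can mimic a defect or offset a real one. Replication reproduces it, binding assays on the same preparation share its cause, and brief ATP exposure need not remove it. To reveal H, one must change c. The mutant's difference from wild type will then shift only if H does.

The procedure follows from this.

1. Divide the cells for wild type and every mutant before lysis. Use 1 mM ADP in all buffers for one portion and no added nucleotide for the other, holding everything else fixed.
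2. Quantify protein and yield by Bradford, because ADP absorbs ultraviolet light.
3. Calculate carryover as buffer ADP divided by the dilution factor. Match it everywhere so that direct inhibition cannot masquerade as history.
4. Obtain basal and cofactor-saturated specific activities and their ratio. Measure binding and dissociation with identical ATP in sample and running buffer.
5. Repeat with independent preparations, referencing wild type within each condition.
6. Draw the growth plot separately for each condition.

A mutant that grows well but loses stimulation in only one preparation cannot show that stimulation is dispensable. A threshold is more credible when both plots support it. Purification dependence has been established for only one enzyme, and which preparation better reflects cells is unknown, so report both estimates if they differ.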